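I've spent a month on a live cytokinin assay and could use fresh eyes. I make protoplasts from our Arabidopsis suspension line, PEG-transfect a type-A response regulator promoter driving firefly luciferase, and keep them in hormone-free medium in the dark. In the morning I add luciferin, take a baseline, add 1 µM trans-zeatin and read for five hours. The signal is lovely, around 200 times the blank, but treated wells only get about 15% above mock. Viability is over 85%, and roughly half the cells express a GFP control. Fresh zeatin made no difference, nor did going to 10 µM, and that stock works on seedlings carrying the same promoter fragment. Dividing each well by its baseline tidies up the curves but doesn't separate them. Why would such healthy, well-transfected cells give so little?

My best bet is that luciferase made overnight is hiding the response. The plasmid is expressed without hormone and the enzyme accumulates, so five hours of induced synthesis adds little to the total. Dividing by baseline can't remove that stored pool.

Transfect in the morning and split the cells. Give half luciferin about six hours after the washes, read an hour of baseline, then add zeatin or mock. Run the other half next morning as usual. If I'm right, the same-day wells will be dimmer but show greater fold induction. The best rest may vary by line, so try four and eight hours too, choosing by separation from mock. If you must rest overnight, try including 0.5 mM D-luciferin to run down stored activity. Also try subtracting mock from treated in your existing curves, since a steadily widening gap would suggest a buried response.

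If a shorter rest doesn't help, the promoter may already be running hard, either from excess plasmid or from cytokinin that the culture makes or carries over. Try a fifth as much reporter, topped up with carrier DNA. If your growth medium contains cytokinin, wash it out a day or two before digestion.

The line could also respond poorly, which your seedling test doesn't address. Save cells for ARR5 and ARR6 qPCR after 45 minutes with or without zeatin. Good induction puts the problem in the reporter assay. If the transcripts stay flat even after washout, I'd move to leaf mesophyll protoplasts, where this assay is well established.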